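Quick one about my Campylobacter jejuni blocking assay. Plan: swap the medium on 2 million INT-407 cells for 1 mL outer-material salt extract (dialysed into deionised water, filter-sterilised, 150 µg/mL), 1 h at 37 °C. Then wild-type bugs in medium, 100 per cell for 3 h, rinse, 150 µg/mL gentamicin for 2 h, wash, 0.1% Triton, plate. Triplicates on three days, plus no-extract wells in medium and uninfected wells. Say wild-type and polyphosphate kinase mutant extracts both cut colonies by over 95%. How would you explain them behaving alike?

I'd look first at what the extract is dissolved in. You are replacing the medium with essentially pure water for an hour, and 150 µg/mL of macromolecules gives almost no osmotic support. INT-407 cells will swell within minutes, and most will rupture or detach well before the bacteria arrive.

That matters because the assay only counts bacteria sheltered by an intact host membrane. Detached cells are lost in the rinses, and leaky ones admit gentamicin, so colonies could easily fall by over 95% with no blocking at all. Both extracts share the water, whereas your no-extract wells stay in medium, so the comparison cannot separate extract from solvent. Uninfected wells will give no colonies whatever state the cells are in.

Give some wells 1 mL of water alone for an hour, then check the monolayer with trypan blue and run the infection. I'd expect the same collapse in counts. For the real comparison, lyophilise the extracts and redissolve them in medium at 150 µg/mL, include a matched vehicle control, and confirm that the cells are intact when gentamicin goes on.

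The two extracts most likely behave alike because the water destroys the host cells in both cases, so this result would tell you nothing yet about whether polyphosphate kinase affects blocking activity.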